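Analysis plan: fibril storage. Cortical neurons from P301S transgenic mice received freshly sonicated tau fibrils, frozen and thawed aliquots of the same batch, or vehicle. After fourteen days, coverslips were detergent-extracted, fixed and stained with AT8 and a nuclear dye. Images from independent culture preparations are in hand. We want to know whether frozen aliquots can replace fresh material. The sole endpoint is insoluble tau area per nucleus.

These images arise because detergent washes out soluble tau and leaves aggregates for AT8 to label. The same wash can remove widespread, seed-induced diffuse and punctate staining. That matters when inclusion-negative neighbours serve as healthy controls for a functional measurement. Such work needs an unseeded tau-expressing reference and an unextracted pilot, with early pathology scored only if AT8 separates seeded from unseeded cultures. Otherwise it relies on MC1, pFTAA or extraction.

Our endpoint is insoluble tau itself, and no cell is being treated as healthy. We will therefore analyse the extracted coverslips as usual.

1. Code the images and confirm identical acquisition settings.
2. Set one AT8 threshold per preparation from its vehicle coverslips.
3. Divide positive area by nuclear count, averaging fields within each coverslip.
4. Estimate the frozen-to-fresh ratio and its confidence interval, with culture preparation as the replicate.

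Staining patterns differ between labs, so we will check that vehicle coverslips retain little signal and that the ratio survives other thresholds. Conclusions will concern insoluble aggregation only.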